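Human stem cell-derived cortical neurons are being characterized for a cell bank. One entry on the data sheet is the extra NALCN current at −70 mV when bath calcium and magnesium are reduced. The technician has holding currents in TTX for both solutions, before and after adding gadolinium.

Subtracting the low-divalent shift in gadolinium from the shift without it leaves D(V) = gV + outward current, assuming ohmic NALCN reversing at 0 mV. The outward term can mask NALCN at rest in neocortical neurons, but appears minimal near −100 mV. Hence D(−100) ≈ −100g, and the resting gain is 0.7 × D(−100).

Record D from −100 to −50 mV, since these human cells may differ. If it reverses well below 0 mV, enter the scaled value alongside the direct one. Label it approximate, not a maximum: hyperpolarization can reduce NALCN conductance in cell lines, which would make scaling undershoot.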